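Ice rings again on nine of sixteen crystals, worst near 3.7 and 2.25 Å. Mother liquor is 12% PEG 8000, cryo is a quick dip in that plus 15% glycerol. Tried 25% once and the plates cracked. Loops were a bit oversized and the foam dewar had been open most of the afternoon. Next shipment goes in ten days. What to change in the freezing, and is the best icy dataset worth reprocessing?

Your cryo is probably too weak, as 15% glycerol is marginal with only 12% PEG 8000. Go to 22 to 25% in 5% steps of about 30 seconds, since the cracking was probably osmotic shock. Make the solutions from stocks so the buffer and salts aren't diluted, and raise the PEG to 14%. If plates still crack, try 20 to 25% ethylene glycol, or keep 15% glycerol and draw them through Paratone. There may also be time to grow some with 5 to 10% glycerol.

Match loops to the crystals, touch off excess liquid and plunge quickly. Use fresh nitrogen in a dry, covered dewar, filled high to minimise the cold gas layer. If you have a home source, shoot loops of cryo alone first. A cloudy drop suggests poor cryoprotection, while specks on a clear drop are frost, which you can rinse off with liquid nitrogen.

Yes, reprocess the best set if its protein spots are sharp. Exclude narrow bands at 3.90, 3.67, 3.44, 2.67 and 2.25 Å, plus any finer rings, wherever ice is visible. Check the result with AUSPEX, and keep it if completeness stays around 90% or better.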